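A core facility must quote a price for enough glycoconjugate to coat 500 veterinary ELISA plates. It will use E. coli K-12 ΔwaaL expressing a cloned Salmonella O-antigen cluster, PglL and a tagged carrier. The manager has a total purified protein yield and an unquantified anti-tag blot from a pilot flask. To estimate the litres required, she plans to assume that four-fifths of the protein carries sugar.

**1. What must replace her assumption?**

She needs conversion measured in her own host, since waaL-only strains range from poor to excellent. On an unsaturated blot, she should subtract background and divide the whole ladder's signal by the sum of ladder and bare carrier. Glycan-specific serum and a PglL-free control establish that the ladder is conjugate.

**2. Suppose the glycan is made but conversion is poor. Why not simply quote for more litres?**

She might be paying for an avoidable host limitation. K-12 keeps O-antigen genes that can impede foreign glycosylation even though it makes no O-antigen. She should try deleting wbbH through wbbL, retaining wecA and anything else the pathway needs, then grow both strains with matching plasmids and induction. The gain can be manyfold, but is uncertain for this glycan.

**3. Which number should set the price?**

She should use purified conjugate sugar per litre in the final host. Litres required equal sugar required divided by that yield. Total protein includes bare carrier, while conversion can improve merely because less carrier is made.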